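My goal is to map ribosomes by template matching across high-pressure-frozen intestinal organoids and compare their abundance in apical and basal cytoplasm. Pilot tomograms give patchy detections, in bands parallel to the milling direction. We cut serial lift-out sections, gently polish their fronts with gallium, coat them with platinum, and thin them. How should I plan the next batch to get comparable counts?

Comparable counts need evenly thinned lamellae, and your bands suggest thickness streaks. Even gentle polishing through an uncoated section top probably grooves the front, leaving its coating patchy.

After attaching the sections, cap their tops with organometallic platinum for about 20 seconds. Only then polish the fronts, at 1 nA, and coat them for about 60 seconds before thinning.

The evidence is qualitative, and success elsewhere has been uneven. Before counting, check one lamella by cryo-TEM for gap-free platinum, and see whether detections still form bands.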